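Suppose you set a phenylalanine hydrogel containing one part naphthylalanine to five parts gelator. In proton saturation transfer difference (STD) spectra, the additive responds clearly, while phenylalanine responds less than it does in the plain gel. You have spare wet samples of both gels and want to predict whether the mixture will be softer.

Start with the origin of the signal. Fibres release saturated molecules at a rate J into a dissolved pool of size F, so STD initially grows roughly as J/F. Dissolving fibres raises F, whereas tighter binding can lower J. Opposite structural changes therefore give the same decline. Reading it as displacement assumes a fixed number of sites, but fibres can grow by taking in even a bulky, exchanging additive.

It follows that you need F. Integrate fully relaxed proton spectra of equilibrated gels against a coaxial standard, keeping total gelator matched. The solid fraction is 1 − F/total.

You also need the solid's composition, so record carbon-13 cross-polarisation magic angle spinning spectra of the wet gels. Broad additive peaks suggest incorporation, while sharp ones matching pure additive suggest separate crystals.

Only then fit STD(t) = STDmax[1 − exp(−kt)] and compare initial slopes, STDmax × k. Incorporation with more solid gelator makes stiffening plausible, whereas more dissolved gelator points to softening. This reasoning has had little testing across additives, so confirm by rheology.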